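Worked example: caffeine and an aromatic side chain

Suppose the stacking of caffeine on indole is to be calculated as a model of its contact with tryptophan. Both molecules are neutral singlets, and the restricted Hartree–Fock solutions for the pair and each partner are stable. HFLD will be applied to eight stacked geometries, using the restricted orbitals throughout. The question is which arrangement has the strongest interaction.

The source of the reference energy needs thought when a complex has unpaired electrons. Unrestricted, restricted open-shell and quasi-restricted determinants then have different energies, and only the dispersion step demands a restricted one. In that case one starts with the unrestricted energy, examines ⟨S²⟩ for contamination, and tests the three choices against CCSD(T) on a representative complex.

Caffeine and indole, however, have all their electrons paired, and their restricted solutions are stable. Allowing the two spins to occupy different spatial orbitals does not lower the energy. An unrestricted calculation returns the same determinant, with ⟨S²⟩ equal to zero, so there are no competing references to compare.

The ordinary procedure is therefore correct. At each geometry, calculate the restricted Hartree–Fock energy of the pair. Subtract the energies of caffeine and indole, each computed in the full basis of the pair to give the counterpoise correction. Add the intermolecular dispersion obtained from the restricted orbitals. Use these totals as planned, and select the arrangement with the most negative value.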